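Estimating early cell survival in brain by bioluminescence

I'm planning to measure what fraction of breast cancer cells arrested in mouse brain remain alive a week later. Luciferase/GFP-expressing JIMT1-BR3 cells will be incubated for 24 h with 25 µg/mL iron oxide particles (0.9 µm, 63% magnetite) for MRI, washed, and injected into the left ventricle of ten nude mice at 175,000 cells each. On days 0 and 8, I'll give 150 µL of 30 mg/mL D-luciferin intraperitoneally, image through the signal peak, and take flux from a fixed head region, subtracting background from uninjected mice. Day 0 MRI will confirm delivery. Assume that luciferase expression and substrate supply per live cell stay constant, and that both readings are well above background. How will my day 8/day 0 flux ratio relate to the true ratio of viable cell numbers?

Firefly luciferase needs ATP, so only living cells emit light. With output per cell constant, flux is proportional to viable cell number multiplied by the fraction of light that escapes. Attenuation by brain and skull largely cancels in a within-mouse ratio, because the cells stay near where they lodged.

The iron deserves a thought, since magnetite absorbs light and is diluted as cells divide, which could make day 8 cells look brighter. However, a few dozen 0.9 µm particles occupy under roughly 1% of a cell's volume and would intercept perhaps a tenth of its light. Undivided cells keep that small loss on both days, and the few thousand labelled cells reaching the brain carry too little iron to darken the tissue. Any upward bias is minor beside ordinary imaging variability.

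Your background-subtracted ratio should therefore approximately equal the true ratio of viable cell numbers, so a value of 0.1 means about a tenth as many live cells. That count includes any daughter cells, making it an upper bound on the fraction of original cells surviving.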